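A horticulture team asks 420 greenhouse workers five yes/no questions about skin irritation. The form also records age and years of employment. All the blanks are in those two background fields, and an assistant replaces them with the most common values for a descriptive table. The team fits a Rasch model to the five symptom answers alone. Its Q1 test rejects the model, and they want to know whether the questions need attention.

**When can filling blanks cause a false rejection?**

It can when missing item responses are replaced by the likeliest answer for that person and item. Smooth probabilities become steps, which Q1 detects even after refitting.

**Could that explain this result?**

It could not. Only age and employment were filled, and neither enters the model or its score groups. Every analysed response came from a worker.

**What should the team do next?**

They should treat the rejection as ordinary evidence of misfit, compare observed and expected item counts within score groups, and review the questions that depart most.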